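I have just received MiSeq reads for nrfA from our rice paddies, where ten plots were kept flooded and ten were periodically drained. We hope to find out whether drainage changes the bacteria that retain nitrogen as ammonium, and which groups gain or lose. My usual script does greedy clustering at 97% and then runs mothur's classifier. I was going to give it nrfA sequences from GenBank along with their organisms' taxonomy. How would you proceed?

I would put most of your effort into the taxonomy file. The ancestry of nrfA often differs from that of its host: several phyla can share a clade, and one genus can appear in several clades. If the closest references belong to different phyla, the classifier splits its votes and may return only Bacteria, even when the gene's clade is obvious.

1. Sort the references into the published nrfA clades, placing unlabeled ones on a protein tree beside known members. If you cannot obtain known members, define and name your own well-supported clades.
2. Judge every copy separately, since a species name does not tell you the clade. Call ambiguous copies unassigned.
3. Retain uncultured clones that sit inside a clade, and fill their empty ranks with placeholders. They may be your best matches to paddy sequences.
4. Add the clade at each level, as in `CladeD_Bacteria;CladeD_Phylum;CladeD_Class;CladeD_Order;CladeD_Family;CladeD_Genus;`, substituting the real taxon names. Votes for different phyla within one clade now reinforce that clade.
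5. Replace the greedy step with OptiClust, using `method=opti, cutoff=0.03`. Greedy OTUs can swallow distinct variants, costing taxonomic detail and masking a drainage effect. Moving to 98% is no dependable cure.
6. Run classify.seqs on the OTU representatives, beginning with `cutoff=50`. This is a lenient bootstrap threshold and does not mean 50% identity.
7. Rarefy about ten times and repeat PERMANOVA each time to see whether the answer is stable. Include all OTUs, as keeping only the commonest can erase a difference.
8. Describe each responding OTU by its clade and the lowest taxon with adequate support.

This approach has had little formal testing, so check it on your material. Run the same references with and without prefixes and compare assignment rates rank by rank. Withhold some references to estimate errors and settle the cutoff. Finally, put the OTUs central to your conclusions on the tree.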